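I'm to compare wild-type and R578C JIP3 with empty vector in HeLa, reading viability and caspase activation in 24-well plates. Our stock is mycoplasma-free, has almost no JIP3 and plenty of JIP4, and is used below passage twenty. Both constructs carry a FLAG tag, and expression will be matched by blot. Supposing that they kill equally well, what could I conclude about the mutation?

Unequal expression would be everyone's first objection, but the matched blots will cover that.

I'm less comfortable with calling the host blank when it is full of a related protein that does similar work. Where a job is already being done, adding a normal protein may push the total past what the cell tolerates. The reference then does harm too, and a harmful variant no longer stands out.

Here JIP4 is the resident relative, and wild-type JIP3 is my reference. Wild type does cause apoptosis in HeLa, probably through excess combined activity, though pairing between the proteins may also matter. A tie would tempt me to clear a damaging mutation.

So equal killing with JIP4 present can't show that R578C is benign. I'll run all three plasmids with both control and JIP4 siRNA, giving 7.5 nM siRNA 24 hours before plasmid at 1 µg/mL. After overnight transfection and a day's recovery, I'll read the plates, blot for depletion, and divide each value by that of empty vector given the same siRNA. A merely inactive variant should resemble vector. What would support a toxic gain of function is wild type returning to baseline after knockdown while R578C goes on killing.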